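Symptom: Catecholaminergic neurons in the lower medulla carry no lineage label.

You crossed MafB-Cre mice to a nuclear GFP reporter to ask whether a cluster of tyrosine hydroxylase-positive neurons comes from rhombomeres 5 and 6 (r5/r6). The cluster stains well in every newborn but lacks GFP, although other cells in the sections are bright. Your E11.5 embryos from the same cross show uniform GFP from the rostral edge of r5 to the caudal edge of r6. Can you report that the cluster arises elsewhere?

Yes. An unlabeled population misleads when the driver leaves part of the candidate territory unrecombined. That happens with TgHoxa3-Cre, which is called an r5/r6 line but misses caudal r6. You used MafB-Cre, which covers both segments, and your embryos confirm that coverage with your own reporter and background. Neurons born anywhere in r5 or r6 should therefore have inherited the label. Score GFP among the tyrosine hydroxylase-positive cells in each animal as usual, and report that the result supports an origin outside r5/r6. No further cross is needed.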